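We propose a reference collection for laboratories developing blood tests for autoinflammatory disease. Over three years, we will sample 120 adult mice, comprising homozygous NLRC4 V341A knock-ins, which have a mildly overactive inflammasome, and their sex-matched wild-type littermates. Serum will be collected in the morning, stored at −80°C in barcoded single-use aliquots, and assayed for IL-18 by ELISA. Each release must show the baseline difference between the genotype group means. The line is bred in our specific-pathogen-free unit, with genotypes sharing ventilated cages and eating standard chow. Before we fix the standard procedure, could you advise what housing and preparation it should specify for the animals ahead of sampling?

These mice share parents, cages, food and sampling time, and they are matched for sex, so little separates the groups apart from the allele. What I need to consider is whether something common to both could erase the difference that each release must show.

The clean unit is the obvious candidate. NLRC4 normally responds to bacterial flagellin and secretion-system proteins through NAIP sensors, so a mild variant might need microbial prompting. But V341A weakens the protein's own restraint, and intestinal epithelium holds a standing supply of pro-IL-18. Unlike IL-1β, this cytokine needs little priming. I therefore expect raised serum IL-18 even in outwardly healthy, specific-pathogen-free homozygotes. A challenge would add variation and turn a baseline collection into a stimulated one.

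Could sharing cages pull the genotypes together? The animals will exchange gut organisms, but wild-type mice cannot acquire an intrinsically overactive inflammasome that way. Separating them would only confound genotype with cage. The flora may drift over three years and shift absolute concentrations, yet contemporaneous littermates experience the same drift, and the requirement concerns group means, so some individual overlap is tolerable.

I also see no reason to fast the animals or change their chow, since neither is needed to release the cytokine and fasting adds stress. Morning collection already limits daily variation. Both groups will share any storage or assay fault, but single-use aliquots at −80°C protect against degradation, and although IL-18 binding protein can affect what an ELISA detects, it is unlikely to hide a sustained rise in production.

Specify your existing conditions: specific-pathogen-free ventilated cages, genotypes housed together as same-sex littermates, and standard chow and water freely available. Sample in the morning without fasting, priming or microbial challenge. I am reasonably confident that the baseline IL-18 difference will be present under these conditions.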